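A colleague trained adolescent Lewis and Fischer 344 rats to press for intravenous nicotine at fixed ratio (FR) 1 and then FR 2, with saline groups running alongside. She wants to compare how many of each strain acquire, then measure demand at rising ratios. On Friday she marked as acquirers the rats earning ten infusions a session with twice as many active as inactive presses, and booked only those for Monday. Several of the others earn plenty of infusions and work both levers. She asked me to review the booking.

Those busy rats should be booked too. When infusions are cheap, pressing both levers may supply enough nicotine, and a preference may appear only as the price rises. Removing them penalizes the strain slower to discriminate and can inflate the strain difference.

She should also replace the ten-infusion cutoff, which rats may reach without drug. From session three, use rolling three-session windows and require mean infusions above the same strain's concurrent saline limit: mean + t × SD/√n, with n controls and the 95% t value for n − 1 degrees of freedom.

Exclude failed catheters, then advance every rat above that limit. Those first reaching 2:1 during escalation, over a window fixed before Monday, count as late acquirers and contribute demand data. Do not retest intake, since it falls with price. Low-intake rats and those that never discriminate are non-acquirers.

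Report acquisition after FR 1, after FR 2, and with late acquirers added. Evidence for this approach is limited, so she should compare demand with and without them.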